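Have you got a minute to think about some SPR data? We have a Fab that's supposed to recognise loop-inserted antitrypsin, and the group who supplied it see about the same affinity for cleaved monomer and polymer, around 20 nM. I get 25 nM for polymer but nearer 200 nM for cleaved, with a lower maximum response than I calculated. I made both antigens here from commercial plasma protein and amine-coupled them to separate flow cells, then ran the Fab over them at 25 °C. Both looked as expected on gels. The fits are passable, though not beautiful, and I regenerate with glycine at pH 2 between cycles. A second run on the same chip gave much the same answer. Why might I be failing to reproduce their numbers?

I'd suspect the cleaved surface first. Your polymer result suggests the Fab and its concentration are fine. Amine coupling can modify lysines in or near the epitope, and a monomer suffers more because every molecule is attached directly, whereas many polymer subunits remain untouched. Blocked sites would lower the maximum response, and partly obstructed ones would give weaker binding and untidy fits. Repeating on the same chip would reproduce all of that.

Next comes damage from pH 2 regeneration. Compare identical Fab injections early and late in your first run, if you have them. A falling response points to regeneration, although two similar runs mean any damage must have happened in the first few cycles.

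The third possibility is that your cleaved antigen differs from theirs. Another protease or extra trimming could alter an epitope near the inserted loop without visibly changing the gel. Ask which enzyme they used, and which partner they immobilised.

The quickest way to separate surface from sample is competition on your existing polymer flow cell. Preincubate about 20 nM Fab with cleaved protein from zero to 2 µM, then inject the mixtures. If a few tens of nanomolar halves the signal, your antigen is fine and the surface is at fault. If it takes hundreds, check the cleavage site by mass spectrometry of the roughly 4 kDa C-terminal fragment, and confirm that the protein stays monomeric at 60 °C, as loop-inserted material should. Remake it with their protease if either is off.

For the next measurement, use a fresh chip and capture the antigens through an antibody to a separate epitope, or biotinylate the single free cysteine for streptavidin capture. Aim for a maximum response of 30 to 50 RU and run single-cycle kinetics at 30 to 50 µL/min, with Fab from about 2 to 200 nM, so no acid is needed. Immobilising the Fab and flowing cleaved monomer is a good fallback, but polymer will look artificially tight that way through avidity.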